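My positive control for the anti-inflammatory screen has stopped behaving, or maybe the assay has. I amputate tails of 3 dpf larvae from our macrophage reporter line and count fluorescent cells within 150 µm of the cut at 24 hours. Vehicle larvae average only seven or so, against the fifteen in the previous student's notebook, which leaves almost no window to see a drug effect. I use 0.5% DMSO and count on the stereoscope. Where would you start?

I'd start with the counting, because stereoscopes miss dim and overlapping macrophages. Work through these in order.

1. Recount ten vehicle larvae from confocal or compound microscope z-stacks. If you get nearer fifteen, score the screen that way.
2. Check the previous student's distance, time point and cut position, and calibrate your 150 µm. Cuts that nick the notochord recruit more cells than fin fold cuts.
3. Compare uncut larvae across clutches. Dim or sparse cells suggest silencing or lower transgene dosage, so choose brighter parents and presort.
4. Compare vehicle with plain medium at 6 and 24 hours to catch an earlier peak or bad DMSO, although 0.5% is usually tolerated.

Once the baseline recovers, retest a fresh positive control with about twenty larvae per group.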